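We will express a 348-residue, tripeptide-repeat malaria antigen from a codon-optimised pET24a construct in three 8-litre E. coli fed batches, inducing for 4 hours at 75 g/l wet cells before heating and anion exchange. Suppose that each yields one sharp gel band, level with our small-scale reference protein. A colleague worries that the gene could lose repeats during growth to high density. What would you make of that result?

The informative detail is that the band is single, sharp and level with the reference in all three batches. Repetitive DNA can lose units through replication slippage or recombination, so your colleague's question is reasonable. However, deletions arising during growth would occur at different times and remove different lengths, giving shorter bands, a ladder or differences between runs. You would be seeing none of these.

A gel would miss the loss of one or two tripeptides, each roughly 0.3 kDa in a protein of roughly 35 kDa. For that to affect the bulk product, though, a rare variant would have to take over each culture. Scaling up adds only roughly ten generations beyond a flask culture, and such a small deletion offers almost no growth advantage, particularly while T7 expression is largely repressed. The four hours of induction allow little further division. Codon optimisation also commonly varies the codons between repeats, reducing the DNA identity that deletion depends on. Heating and anion exchange are unlikely to hide a takeover, since it would still appear as a shifted band or a poor yield.

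I would read the result as good evidence that the construct is stable enough at this scale and that all three batches contain the full-length antigen. Repeat proteins often migrate anomalously, which makes your reference the right comparison. Proceed with the process as planned, using your normal identity testing.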